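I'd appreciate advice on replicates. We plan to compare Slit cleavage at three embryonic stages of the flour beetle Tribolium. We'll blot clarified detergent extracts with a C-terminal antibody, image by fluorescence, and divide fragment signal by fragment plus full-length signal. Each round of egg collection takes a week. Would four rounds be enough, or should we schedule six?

Before counting rounds, notice that your ratio treats two forms of an extracellular protein as equally easy to extract. If one stays with the sediment, every replicate shares the bias. Poor fragment recovery would give you a reproducibly low cleavage estimate, and recovery that changes with age could pass for a developmental trend.

For beetles this is a suspicion. In Drosophila, findings conflict for unexplained reasons: the C-terminal fragment can appear near 80 kDa without special treatment, or be hard to find until collagenase exposes it near 40 kDa.

An empty fragment position therefore can't be scored as zero cleavage. Spend your first collection on a pilot at all three stages. Search the full lane, including both fly sizes, and probe for the N-terminal partner. Blot the sediment after hot SDS extraction, along with medium from dissociated embryos. Test for matrix retention by giving washed cells about 1 mg/mL collagenase for 20 minutes, beside an enzyme-free sample. Use the ratio only if both forms are recovered and detected comparably, and then choose your replicate number from the scatter of that procedure.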